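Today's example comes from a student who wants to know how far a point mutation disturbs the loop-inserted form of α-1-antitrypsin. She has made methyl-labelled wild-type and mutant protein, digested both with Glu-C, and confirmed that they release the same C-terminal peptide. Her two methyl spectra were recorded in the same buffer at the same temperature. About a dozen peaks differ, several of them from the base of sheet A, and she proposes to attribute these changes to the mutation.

Methyl shifts near the base of sheet A depend on the length of the inserted strand. Glu-C leaves that strand four residues short, so comparing its product with a polymer creates misleading differences of up to about 0.3 ppm. That comparison calls for a reference cut at P1–P1′ with chymotrypsin. But look at her samples. Both were cut at the same bond, so their strands are equally long, and her reading is sound. She should keep her digests, calculate Δδ = √[ΔδH² + (ΔδC/4)²], and map the mutation's effects onto the structure.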